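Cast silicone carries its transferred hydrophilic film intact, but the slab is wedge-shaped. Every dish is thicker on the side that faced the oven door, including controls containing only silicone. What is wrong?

Your oven shelf almost certainly slopes down towards the door. The silicone settles level in the tilted dish and cures as a wedge, which explains why the plain controls do it too.

Check the cold shelf with a spirit level in both directions. Reseat it, then adjust the oven's feet or shim a flat metal plate on the shelf until it is level. Confirm with one silicone-only dish, marking the side facing the door.

If the oven can't be adjusted, let the dishes set overnight on a level bench before finishing them with heat. Your film transfer needs no changes.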